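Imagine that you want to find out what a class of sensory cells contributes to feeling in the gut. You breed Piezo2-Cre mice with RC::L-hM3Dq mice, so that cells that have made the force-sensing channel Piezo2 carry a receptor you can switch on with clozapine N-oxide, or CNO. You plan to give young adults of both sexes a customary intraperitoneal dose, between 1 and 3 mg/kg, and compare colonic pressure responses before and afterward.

With these mice, your males would live and your females would die. Never let male tolerance set the female dose. Females of this cross develop labored breathing above about a hundredth of a milligram per kilogram, at any estrous stage, and spinal delivery causes it too. We lack an explanation for the sex difference, but we can avoid the harm by limiting where the receptor is made.

Begin with Piezo2-Cre mice that have no hM3Dq allele. Put 5 microliters of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 microliters of saline. Inject the colonic muscle at four sites along one centimeter, three centimeters from the anus. Wait two months, then measure before and after 2 mg/kg intraperitoneal CNO, watching respiration. Afterward, check that mCherry marks the T13–L2 and L6 dorsal root ganglia and spares L4.

Now females breathe normally, but only males become measurably more sensitive, so include males as positive controls and test the sex-by-treatment interaction. And if you move to another hM3Dq line or an overlapping sensory driver, run an approved pilot in each sex, one animal at a time, beginning well below 0.01 mg/kg.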